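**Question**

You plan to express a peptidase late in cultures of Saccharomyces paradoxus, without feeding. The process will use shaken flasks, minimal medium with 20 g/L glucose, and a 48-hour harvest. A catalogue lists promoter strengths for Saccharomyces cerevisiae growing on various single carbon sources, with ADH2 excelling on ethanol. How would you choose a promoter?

**Model answer**

The catalogue describes steady diets, whereas this process involves a transition. Organisms bring their recent past to a challenge: mice housed alone before watching others being shocked subsequently learn fear less well, for unknown reasons. Here the relevant past is glucose exhaustion, so the ethanol entry may overstate production.

In S. cerevisiae, ADH2 is about thirtyfold weaker after the diauxic shift than on ethanol alone, while SSA1 and HXT7 rise to peaks near 48 and 24 hours. SSA1 is therefore my first candidate, although the pattern needs checking in S. paradoxus. I would integrate all three as GFP fusions at one locus, sample the intended batch through to harvest, and test the peptidase behind the two that best combine low early and high late expression.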